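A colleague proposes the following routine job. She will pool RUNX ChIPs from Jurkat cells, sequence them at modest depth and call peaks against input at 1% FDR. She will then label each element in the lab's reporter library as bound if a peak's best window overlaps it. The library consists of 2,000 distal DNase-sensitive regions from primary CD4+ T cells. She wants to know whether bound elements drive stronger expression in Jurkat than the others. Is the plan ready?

The plan is sound. The concern with shallow Jurkat ChIP-seq arises when every significant peak across the genome is accepted as an enhancer candidate. For ETS1, distal calls outside a primary T cell DNase map largely fail qPCR, and for RUNX well over half of the calls can lie outside that map. A genome-wide catalog would warrant qPCR of inside and outside peaks at matched scores.

Here, every library element is already a DNase-sensitive region, so any peak that contributes a label lies within accessible chromatin. In those regions the ordinary FDR cutoff works for RUNX in Jurkat, and the peaks generally validate. Calls elsewhere never enter the comparison, so it makes no difference whether they are artifacts, faint binding or sites open only in the cell line. A further accessibility filter would remove nothing relevant.

She should keep the 1% threshold, label the elements as proposed, and compare normalized reporter activity between the bound and unbound groups. I recommend proceeding as written.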